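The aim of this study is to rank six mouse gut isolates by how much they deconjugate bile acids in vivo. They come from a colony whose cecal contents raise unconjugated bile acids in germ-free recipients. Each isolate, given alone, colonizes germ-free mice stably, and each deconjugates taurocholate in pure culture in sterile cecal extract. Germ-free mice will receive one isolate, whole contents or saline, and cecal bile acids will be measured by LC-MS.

A quick reading of a negative group would wrongly dismiss an isolate if it needed other bacteria to establish itself or act. That possibility would call for adding isolates back to antibiotic-treated donor-colony mice. Here, every candidate already colonizes and performs the measured reaction unaided, so we will retain germ-free recipients.

We will compare each isolate's unconjugated fraction with the saline group using Dunnett's test, taking the cage as the experimental unit. Isolates will be ranked by effect size with confidence intervals, and whole contents will serve as the positive control.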